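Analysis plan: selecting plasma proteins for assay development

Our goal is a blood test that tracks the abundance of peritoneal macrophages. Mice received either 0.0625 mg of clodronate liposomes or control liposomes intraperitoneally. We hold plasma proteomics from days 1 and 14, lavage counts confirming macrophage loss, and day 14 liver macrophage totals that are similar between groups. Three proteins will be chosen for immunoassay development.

Selection will wait until hepatic effects are assessed, because this dose also removes most Kupffer cells, which could shift plasma proteins. Repopulation can explain the matching totals.

An additional cohort will supply liver, omentum and lavage on days 1 and 14. We will count F4/80-high, CD11b-intermediate Kupffer cells regardless of TIM4, then calculate the share expressing it. Restored numbers with a smaller share will indicate replacement. A protein will advance only if returning purified cavity macrophages moves it toward control levels. Other hits will be labelled responses to depletion in several tissues.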